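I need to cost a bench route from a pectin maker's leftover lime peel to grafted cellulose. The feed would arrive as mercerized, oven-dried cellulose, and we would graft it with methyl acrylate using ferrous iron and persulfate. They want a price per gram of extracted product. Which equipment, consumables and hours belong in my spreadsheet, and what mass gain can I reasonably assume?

My biggest lever is a day of stirring in plain water. If I cost the shortest route, with dry powder going straight into the reaction, a gram of this fiber gives only about 1.02 g of product. After a 24 h soak it gives more than 1.8 g. Saving that day would mean paying for monomer and getting nearly unchanged cellulose back.

So each 0.5 g needs 100 mL of water and a day on a slow stirrer at room temperature. The same flask then goes to 40 °C for 10–15 min with equimolar ferrous ammonium sulfate and potassium persulfate, and to 55 °C for two hours with distilled monomer at 0.24 mol/L. I'll pencil in a few millimolar of each salt, a guess we'll have to tune. Washing, 72 h of acetone Soxhlet extraction and drying also need lines.

Should I budget for inert gas? With soaked fiber and distilled monomer under a condenser, it buys no extra graft. Halving the iron actually loses yield. I'll quote with the soaking day and full iron, and leave out nitrogen and degassing.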